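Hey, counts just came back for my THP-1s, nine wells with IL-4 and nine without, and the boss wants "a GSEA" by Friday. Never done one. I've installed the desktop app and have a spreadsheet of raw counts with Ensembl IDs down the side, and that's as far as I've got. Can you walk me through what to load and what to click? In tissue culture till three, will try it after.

Use GSEAPreranked. Cell line wells are often so alike that abundant genes get outsized scores, making default phenotype permutation flag false sets. It should fit into an afternoon.

- Keep genes with at least 10 reads in nine or more samples, and run DESeq2 on the raw counts, IL-4 versus control (Galaxy offers it without coding). Strip any version suffixes, such as ".12", from the IDs.
- Save every tested gene's ID and Wald statistic as two tab-delimited columns, without headers, in IL4.rnk.
- Click Load data, add the file, then open Run GSEAPreranked. Pick your list and the Hallmark collection (h.all).
- Choose Collapse, the Human Ensembl Gene ID chip platform, 1,000 permutations and the classic enrichment statistic, which uses only ranks. Click Run, then Success to open the report.

If the nine wells are really three experiments in triplicate, sum each triplicate's raw counts first and adjust the filter and labels. Otherwise, phenotype permutation on normalized counts remains reasonable if DESeq2's dispersions mostly exceed 0.1 and signal-to-noise scores don't fan out with read count.

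A positive normalized enrichment score (NES) means higher with IL-4. Use an FDR cutoff of 0.05 (0.25 for exploratory phenotype permutation). Preranked ignores correlation between genes and can also overstate significance, so check key sets with limma's CAMERA. Hallmark has no IL-4 set, so check that MRC1, CD209 and CCL22 rose. For Friday, bring the top sets with their NES and FDR, plus a few enrichment plots.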